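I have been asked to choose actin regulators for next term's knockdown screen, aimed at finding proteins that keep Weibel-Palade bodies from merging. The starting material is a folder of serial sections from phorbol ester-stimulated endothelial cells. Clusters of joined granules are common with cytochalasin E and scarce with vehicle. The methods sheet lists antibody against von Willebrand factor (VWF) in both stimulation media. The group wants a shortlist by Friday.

My shortlist depends on actin loss causing those clusters by itself. My first thought is that granules stay open longer and so collect more partners. But cytochalasin alone can leave them open for minutes without increasing cumulative fusion, so persistence is insufficient.

The antibody matters more. It traps VWF, and combined with slowed release it can multiply cumulative fusion, probably by stalling clathrin-mediated retrieval. Having it in both arms does not cancel that interaction, however normal the vehicle looks. I could spend a term screening for genes that merely slow cargo release.

I will first request drug and vehicle, each with and without antibody during stimulation. We will gold-label external VWF after fixation, without permeabilising, and score the fraction of fused granules touching another. The antibody-free difference gives the drug's own effect, and subtracting it from the difference with antibody gives the interaction.

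If the increase disappears, these images do not justify an actin shortlist. Retrieval would be the better lead, though that model is tentative and needs testing with Dynasore and AP-2 depletion.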